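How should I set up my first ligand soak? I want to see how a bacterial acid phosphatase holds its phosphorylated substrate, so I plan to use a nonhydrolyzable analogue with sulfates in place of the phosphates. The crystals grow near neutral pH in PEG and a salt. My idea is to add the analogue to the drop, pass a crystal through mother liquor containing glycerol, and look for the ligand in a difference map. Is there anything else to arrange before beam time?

Find out whether the analogue inhibits under the conditions in that drop. With E. coli AppA, an acid phytase, inositol hexakissulfate is roughly a hundredfold less potent in acetate at pH 5.5 than in glycine at pH 3.0. Weak binding is the likely reason that routine soaks of its pH 6.5 crystals show no inhibitor, although the acidic soak that works changes other ingredients too. Your pair may behave differently, so begin with an assay.

1. Measure IC50 at the growth pH and a candidate acidic pH, each with and without your salt. Hold substrate concentration fixed and match ionic strength between pH values. For competitive inhibition, calculate Ki = IC50/(1 + [S]/Km), using the Km for each pH. If inhibition is already strong in mother liquor, your plan is fine.

2. Otherwise, keep growing crystals as you do now, and use spares to find the most inhibitory pH they tolerate. This is the main choice to get right.

3. Make a fresh soak at that pH with concentrated buffer, ligand near its solubility limit and no unnecessary salt. A workable AppA recipe to adapt is 0.6 M glycine pH 3.0, 20% PEG 3350, 20% glycerol and 9 mM inhibitor, from a 30 mM stock warmed to 42 °C.

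4. Soak for 10–25 minutes at 16 °C.

5. Cryoprotect with pH, buffer and inhibitor unchanged, raising PEG to 22% and glycerol to 30%. Going back into plain mother liquor could let the ligand escape.

6. Test diffraction. If it deteriorates, try a shorter soak or change the pH in stages.

7. Look for the entire analogue in an omit map and orient it by a distinctive feature. A single tetrahedral peak suggests free phosphate or sulfate.

Run the assay before committing your good crystals, and let it set the pH of both the soak and the cryoprotectant.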